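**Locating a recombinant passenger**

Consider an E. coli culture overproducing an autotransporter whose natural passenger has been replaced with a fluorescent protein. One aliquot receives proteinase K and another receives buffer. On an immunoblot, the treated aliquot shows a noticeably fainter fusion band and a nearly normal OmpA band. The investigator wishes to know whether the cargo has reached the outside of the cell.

Fusion loss counts as evidence only when it clearly exceeds the loss of a soluble periplasmic protein from the same cells. Troublesome fusions can admit protease through the envelope, nearly halving SurA while largely sparing OmpA. Even a halved fusion band may therefore represent entirely internal cargo.

Probe both aliquots for SurA, and divide treated by mock intensity for each protein. Across replicates, a fusion ratio clearly below the SurA ratio supports exposure, whereas similar ratios leave it unproven. Confirm by antibody staining without permeabilization, using displayed and periplasmic controls.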